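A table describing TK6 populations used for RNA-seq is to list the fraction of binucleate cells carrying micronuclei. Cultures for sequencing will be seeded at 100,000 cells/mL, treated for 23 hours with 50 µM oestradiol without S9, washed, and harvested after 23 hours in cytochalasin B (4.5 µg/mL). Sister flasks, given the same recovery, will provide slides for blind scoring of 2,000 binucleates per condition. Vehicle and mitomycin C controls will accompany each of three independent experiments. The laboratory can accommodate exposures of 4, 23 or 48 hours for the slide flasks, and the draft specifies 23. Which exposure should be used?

The number in this table has to describe the cells you sequence, so what matters is whether the slide flasks have lived through the same history. Exposure length is part of that history. Four hours would catch only some of an asynchronous TK6 population passing through mitosis, where oestradiol can disturb chromosome segregation. Forty-eight hours would allow additional divisions, along with more opportunity for arrest, death and loss of damaged cells. Either could be informative in a general genotoxicity assessment, but even a stronger micronucleus response would belong to a different population from yours.

Could the flasks still differ in a way that matters at 23 hours? Cytochalasin B would be the obvious candidate if it were used only for slides, since blocking cytokinesis changes both the cells and their transcription. Here the sequencing cultures receive it too, with the same recovery. Sister flasks share their starting population, and ordinary variation between cultures is represented across your three independent experiments. The absence of S9 limits what you can say about metabolites, but does not affect whether the slides represent these cultures.

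There is also a difference between the cells counted and the cells extracted. RNA will come from the whole culture, including cells that did not divide, whereas the score covers only binucleates. That would matter if you presented it as the fraction of all sequenced cells carrying damage, but your table explicitly names binucleates as the denominator. Blind scoring of 2,000 per condition is suitable for that quantity, with vehicle supplying the baseline and mitomycin C showing that the assay responds.

Keep the 23-hour exposure in the draft, followed by the same wash and 23 hours in cytochalasin B.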